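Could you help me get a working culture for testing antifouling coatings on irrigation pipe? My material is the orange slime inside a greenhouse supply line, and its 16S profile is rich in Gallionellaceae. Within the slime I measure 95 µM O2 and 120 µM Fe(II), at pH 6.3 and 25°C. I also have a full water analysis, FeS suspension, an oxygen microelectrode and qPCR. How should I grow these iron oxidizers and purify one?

Most people would start with semisolid medium over FeS, but its growth band offers only a few tens of micromolar oxygen and under about 10 µM Fe(II), far below your readings. Its agarose may also feed heterotrophs. Simply switching to liquid lets cells sink with their oxides onto the FeS, where oxygen is almost absent. Give them an FeS-free shelf to land on.

1. Match your water's Na, K, Mg and Ca, and check conductivity. Include 0.2 mM ammonium, 0.3 mM phosphate, vitamins and trace metals. After autoclaving, match pH and alkalinity with bicarbonate and CO2.
2. Set 1–2 mL of sterile medium with 0.5% agarose in a 10 mL screw-cap tube for 30 minutes.
3. Mix FeS suspension 1:1 with medium, add 1.3% agarose and autoclave. Set 0.5–0.8 mL against one side with the tube tilted about 45°, leaving part of the base bare.
4. Add 4 mL of agarose-free medium. Keep air above it, since oxygen declines with depth.
5. Follow uninoculated tubes for two weeks, measuring shelf O2 by microelectrode and shelf Fe(II) colorimetrically. Try adjusting plug size or liquid depth to approach your 95 and 120 µM.
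6. Inoculate with 100 µL of slime diluted 10^-4 to 10^-6, and incubate in darkness at 25°C for 14 days.
7. Collect shelf precipitates and rank tubes by the qPCR ratio of Gallionellaceae to total bacterial 16S copies, which is not a cell fraction. The most dilute tubes may be best.
8. Take the best through three or four dilution series to 10^-7, then check purity.

Support for this design comes mainly from one spring, so pipe slime may behave differently. Compare your isolate's 16S with the slime's before testing coatings, because the dominant lineage can be missed.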